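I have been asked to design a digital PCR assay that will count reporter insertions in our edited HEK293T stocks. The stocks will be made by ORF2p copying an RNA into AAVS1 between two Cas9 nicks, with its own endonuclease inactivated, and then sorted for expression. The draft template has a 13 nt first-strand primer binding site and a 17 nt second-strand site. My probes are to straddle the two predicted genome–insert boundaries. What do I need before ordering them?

That 13 nt site stands out. With this pair of lengths, about half of first-strand junction reads contain indels even after sorting, although the far junction is nearly clean. A probe matching the predicted boundary could miss many real insertions.

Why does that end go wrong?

The cause is unsettled. Faulty alleles often include template lying between the binding site and the poly(A) tail, so ORF2p may sometimes begin copying on the tail. The 40–80 bp deletions that also occur are unexplained. The site's shortness, its sequence or repair at that nick could each make this end worse.

The remedy is firmer than the explanation. Taking both sites to 30 nt yields about four clean reads in five with little change in insertion rate, whereas 50 nt sacrifices yield. I will request that change, then sequence each boundary in independently edited pools, with size selection and analysis windows loose enough to retain indels. Even then, some insertions will differ from the map. I will order probes only after seeing those alleles, and place them clear of the variable bases.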